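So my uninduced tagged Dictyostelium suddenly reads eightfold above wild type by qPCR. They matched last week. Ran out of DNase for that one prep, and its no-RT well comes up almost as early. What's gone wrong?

That prep almost certainly contains DNA carried over because it missed the DNase step. A no-RT well coming up almost as early as the sample means that much of the signal comes from DNA, so the eightfold increase is no evidence of leaky expression. If your construct is on a multicopy vector, as many in Dictyostelium are, even slight carryover supplies plenty of template.

You can probably rescue the remaining RNA:

- Treat it with RNase-free DNase, typically 1 unit per µg for 30 minutes at 37 °C. Remove the enzyme with a cleanup column or inactivate it as the supplier directs. If you use heat, add EDTA first to protect the RNA.
- Process the wild-type RNA alongside, then make fresh cDNA from equal amounts. Don't treat the existing cDNA, since DNase will destroy that too.
- Repeat the qPCR with no-RT controls for both target and reference genes, plus a water control. Aim for no-RT wells at least five cycles later than the samples, which means DNA contributes about 3% or less. Ten cycles or no amplification is better.

I'd expect the strains to match again. If they don't, the controls will tell you what to do:

- If the no-RT well is still early and water is clean, digest again or extract from fewer cells, since overloaded preps carry more DNA.
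- If water also gives the same product, replace the water, primer dilutions and master mix.
- If both controls are clean and the increase persists, check that the reference gene is steady, then repeat from fresh cultures at matched density, around 1 to 2 million cells per ml. Crowding and starvation change expression considerably in Dictyostelium.

If you are still out of DNase, keep the RNA at -80 °C until you can borrow or buy some. Leave this run out of your analysis, because subtracting such a large no-RT signal won't give a trustworthy number.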